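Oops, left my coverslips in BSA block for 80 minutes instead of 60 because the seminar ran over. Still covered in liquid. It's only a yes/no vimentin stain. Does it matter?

No, that's fine. Blocking time is very forgiving, and an extra 20 minutes in BSA won't affect a vimentin stain. The main risk would have been drying out, and yours stayed covered.

Drain off the block and add your primary at the usual dilution for the usual time, with no extra washes needed. If the seminar has made it too late to finish today, you can leave the primary on overnight at 4°C in a humid chamber.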